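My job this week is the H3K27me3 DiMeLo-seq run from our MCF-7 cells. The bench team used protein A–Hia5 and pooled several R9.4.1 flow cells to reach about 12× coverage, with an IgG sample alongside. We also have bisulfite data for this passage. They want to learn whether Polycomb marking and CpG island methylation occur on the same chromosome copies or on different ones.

A single Megalodon all-context run would be convenient, but it would undermine this exact question. Polycomb-marked copies carry the 6mA, and its effect on the current makes that model misread CpGs. I could mistake calling errors for either coexistence or exclusion.

I will therefore take CpGs from nanoHiMe. Like Nanopolish, it rests on a hidden Markov model and barely suffers from adjacent 6mA. Its inputs will come from the raw signal, Guppy high-accuracy basecalls and minimap2 alignments. My log-likelihood cutoffs are ≥ 1.5 for methylated and ≤ −1.5 for unmethylated, with ambiguous calls dropped. Tightly packed island CpGs will share a call.

A second pass will score 6mA per 50 bp or so. I will begin strictly, at 32, and see how far I can relax that before enrichment over IgG suffers. Then I can pair the marks along each read.

Our modest coverage will itself lower agreement with bisulfite. As the supporting evidence is slim, I will inspect both correlation and signed bias, keeping Polycomb domains apart from the background.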